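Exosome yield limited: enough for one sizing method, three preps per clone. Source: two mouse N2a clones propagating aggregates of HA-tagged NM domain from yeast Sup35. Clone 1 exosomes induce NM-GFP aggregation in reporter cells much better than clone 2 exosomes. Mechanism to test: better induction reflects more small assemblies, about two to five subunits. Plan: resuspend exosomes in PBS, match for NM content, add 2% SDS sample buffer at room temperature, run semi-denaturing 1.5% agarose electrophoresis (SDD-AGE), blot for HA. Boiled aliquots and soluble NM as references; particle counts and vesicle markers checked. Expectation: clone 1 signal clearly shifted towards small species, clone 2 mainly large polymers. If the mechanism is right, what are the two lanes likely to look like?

I need to work out where assemblies of two to five subunits would end up on this gel. NM-HA is roughly 30 kDa, so they would be about 60–150 kDa. Matching NM content handles loading, the particle counts and markers address vesicle differences, and 2% SDS should open the membranes, so I don't expect trapped cargo to be a problem.

Would the assemblies survive the buffer? Mature NM amyloid resists SDS at room temperature, but a dimer or pentamer has far fewer stabilising contacts and may fall apart into monomer.

Suppose they do survive. A 1.5% agarose gel separates very large polymers from monomer, but barely sieves proteins this small. I expect them to run in or just behind the broad monomer zone. The boiled and soluble references would mark that zone without revealing what it contained. Intact or dissociated, the species of interest would look much like soluble NM.

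Could the polymer smear still shift? The blot reports subunit mass, whereas seeding depends more on particle number. Moving 5% of the NM from hundred-subunit polymers into trimers would more than double the number of assemblies while leaving the smear almost unchanged. Nothing in the mechanism requires the remaining polymers to be shorter.

So even if the mechanism is right, I expect two broadly similar lanes, each with a polymer smear and some signal near the monomer position. Clone 1 might have more of the latter, but I couldn't distinguish that from extra monomer. Similar lanes would not refute the idea, and different lanes would not establish it.

With material for only one method, I need to stabilise the assemblies before adding SDS and then resolve them at the right scale. A membrane-permeant cross-linker should work on intact exosomes, since PBS has no competing amines and the M domain is rich in lysine. Partial cross-linking of large polymers can also produce a ladder, however, so that needs controlling.

I would replace SDD-AGE with brief glutaraldehyde cross-linking, gradient SDS-PAGE and an HA blot, comparing dimer-to-pentamer bands across the three NM-matched preps per clone. I would include an uncross-linked aliquot, and first set the cross-linking conditions on soluble NM and cell-derived large polymers so that neither generates a misleading ladder.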